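A marker is known to be exclusive only among the cells on which it was tested. Another age or organ may break the rule.

Defa4-Cre is used to delete genes in the gut's Paneth cells. Deleting Atoh1 with it removes those cells in young mice, but older mice lose other secretory cells across the small intestine, possibly because occasional recombined stem cells found lasting clones.

CD14 is used to discard monocytes in flow cytometry. In human liver, some true CD8 T cells carry it too, so discarding everything positive removes strong cytokine producers. Both tools reach beyond the population they are named for.

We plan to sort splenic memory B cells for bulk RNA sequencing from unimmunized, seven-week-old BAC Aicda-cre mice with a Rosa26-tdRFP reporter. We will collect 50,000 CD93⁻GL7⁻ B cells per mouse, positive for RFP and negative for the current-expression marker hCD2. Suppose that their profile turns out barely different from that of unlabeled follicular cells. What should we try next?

Here too, one label is trusted to name a cell type, so anything else bearing it gets included.

| Tool | Intended cells | Also affected |
|---|---|---|
| Defa4-Cre | Paneth cells | Other secretory cells |
| CD14 | Monocytes | Liver T cells |
| Aicda-cre | Memory cells | Naive B cells |

Developing B cells can trigger Cre and stay red after losing CD93. They can make up most of this sort, making memory look falsely naive. Unlike surface CD14, the label records ancestry, so its source must be sought at an earlier stage.

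- **Check the background**, which not all laboratories find. Measure the labeled fractions of transitional T2 cells (b) and mature non-germinal-center cells (f). The ratio b/f roughly estimates development's share.
- **Sort again with independent evidence.** Take IgM⁻IgD⁻ cells within the old gate, ideally confirming IgG or IgA.
- **Accept losing unswitched memory.** If yield is low, pool mice and keep the gate narrow.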